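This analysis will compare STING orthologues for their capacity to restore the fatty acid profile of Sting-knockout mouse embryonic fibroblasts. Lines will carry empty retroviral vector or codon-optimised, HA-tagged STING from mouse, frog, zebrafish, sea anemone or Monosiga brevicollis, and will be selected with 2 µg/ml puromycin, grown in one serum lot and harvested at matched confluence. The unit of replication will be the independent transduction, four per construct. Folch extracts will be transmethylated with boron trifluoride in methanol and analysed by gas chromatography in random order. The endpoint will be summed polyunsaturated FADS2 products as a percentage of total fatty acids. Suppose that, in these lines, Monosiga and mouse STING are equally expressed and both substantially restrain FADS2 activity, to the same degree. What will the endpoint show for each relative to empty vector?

Let's follow a fibroblast through this. It takes up linoleate and a little alpha-linolenate from serum, makes its own oleate, and feeds these through FADS2 towards more unsaturated products. Once STING restrains the enzyme, that supply slows. The cell then divides repeatedly during selection and expansion, so its old lipids are diluted and its membranes come to reflect the new rate. A few minutes of washing and harvesting may disturb signalling or release some fatty acids, but will barely alter the total composition we measure.

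The cell also takes up ready-made arachidonate and DHA from serum, and our chromatogram can't distinguish these from its own products. Could that hide the effect? Uptake would have to supply nearly the whole pool, or rise to replace what synthesis no longer provides. Ordinary serum-containing medium is fairly poor in polyunsaturates, and dividing fibroblasts with active FADS2 generally make a contribution of their own. We should therefore expect serum to soften the difference, probably without erasing it. One serum lot and matched confluence keep that background comparable across lines.

We might also wonder whether a choanoflagellate protein behaves unnaturally beside a mouse enzyme. It might, and that would matter for a claim about what STING does in Monosiga. Here we are asking about rescue in mouse cells, and we have already supposed equal restraint in those very cells, so it doesn't alter the prediction.

So we expect both mouse and Monosiga STING to lower summed FADS2 products as a percentage of total fatty acids, by about the same amount relative to empty vector. The proportional fall will probably be smaller than the fall in enzyme activity because of the serum contribution. Within the sum, we should see it most clearly in products the cells largely make themselves, such as 20:3n-9, and less clearly in DHA.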